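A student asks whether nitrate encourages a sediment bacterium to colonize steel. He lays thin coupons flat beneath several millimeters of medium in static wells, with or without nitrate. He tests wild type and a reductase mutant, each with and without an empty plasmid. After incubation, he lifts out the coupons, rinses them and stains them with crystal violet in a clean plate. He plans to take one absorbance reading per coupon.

**When can a single reading conceal a nitrate response?**

It can when the extract combines responsive bottom biofilm with a heavy air–liquid ring, which an empty plasmid sometimes enlarges.

**Could that happen to these samples?**

It could not, because the coupons grew fully submerged. Any ring stayed on the walls of the original plate and contributes no dye.

**How should he finish?**

He should extract each coupon whole in the same volume of 30% acetic acid, read at 590 nm, subtract a stained sterile-coupon blank and compare nitrate responses between strains across independent cultures.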